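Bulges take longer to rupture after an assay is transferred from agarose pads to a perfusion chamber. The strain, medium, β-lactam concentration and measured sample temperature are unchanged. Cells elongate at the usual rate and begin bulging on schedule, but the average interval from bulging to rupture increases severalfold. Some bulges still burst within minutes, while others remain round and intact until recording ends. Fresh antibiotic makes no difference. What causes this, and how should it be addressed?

The likeliest cause is flow detaching some bulges. An attached bulge enlarges as the wall defect widens, raising membrane tension until it bursts. Even gentle perfusion can pull it free, so it stops growing and persists, saying little about the parent cell's survival. Normal growth and bulge onset show that the drug is working, but detachment may not explain the whole delay.

Work through the possibilities in this order:

1. Plot radius against time for the longest-lived bulges. A plateau after a gap opens or the bulge starts moving independently implicates detachment. If attached bulges also outlast those on pads, continue below.

2. Check confinement by comparing bulge lifetime with local chamber height and wall contact. If survivors are wedged against the ceiling, walls or neighbours, load sparsely in deeper chambers, around 3 to 5 µm, with light adhesion to retain cells. If they have room all round, compare pads of 1% and 3% agarose. Faster rupture on stiffer pads would implicate the pad.

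3. Consider what the cells actually experience in nominally identical medium. Perfusion replenishes magnesium and calcium, which stabilise the outer membrane, whereas a pad can bind or run short of them. Evaporation through PDMS at low flow can also raise osmolarity and protect bulges. Compare the usual flow with a severalfold higher and lower rate. Longer survival of attached bulges at higher flow suggests replenishment, while longer survival at lower flow suggests evaporation or reduced shear. Humidify the device, seal the pads, and use the same defined magnesium concentration in both.

4. If the imaging changed with the transfer, check light exposure, since stronger illumination on pads could have shortened survival. Match the settings and compare with a rarely imaged field.

The quickest first test is to rescore the existing movies for detachment, contact and position, then repeat with flow reduced or stopped, alongside a sealed pad from the same culture. Record for longer and censor bulges that wash away or outlast the movie, reporting the surviving fraction too. Averaging only the ruptures understates the difference. Treat detachment as a competing outcome, reporting its frequency and lifetimes with and without detached bulges. Simply dropping them biases the result, because longer-lived bulges have more opportunity to detach.

If the gap persists, treat bulge lifetime as specific to the platform. Compare treatments with a control at the same flow and geometry, with a reference strain in every run, and return to pads where continuity with earlier data matters.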